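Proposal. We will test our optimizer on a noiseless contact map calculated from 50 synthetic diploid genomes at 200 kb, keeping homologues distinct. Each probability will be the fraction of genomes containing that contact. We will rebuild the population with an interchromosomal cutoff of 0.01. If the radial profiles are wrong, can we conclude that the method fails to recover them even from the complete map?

Review. Calling filtered data complete gives me pause, since a threshold can strip out all the genuine cases at the low end. In populations of 1,000 genomes, this very cutoff removes rare contacts that jointly determine radial positions, and an optimizer could be blamed unfairly.

For that to happen, some contacts must fall beneath the threshold. With 50 source genomes, a contact occurring just once has a probability of 0.02. Every contact therefore passes, and a lower cutoff would supply exactly the same list.

The conclusion would be justified for this synthetic population. Run the test at 0.01 as proposed.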